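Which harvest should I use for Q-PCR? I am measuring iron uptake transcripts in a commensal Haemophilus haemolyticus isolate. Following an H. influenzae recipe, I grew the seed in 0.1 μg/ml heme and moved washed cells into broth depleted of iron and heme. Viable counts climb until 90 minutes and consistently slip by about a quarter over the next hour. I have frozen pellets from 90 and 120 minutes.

Best answer: The usual choice is the harvest at peak counts, but good growth does not guarantee usable RNA. In heme-starved H. influenzae, RNA can already be too erratic for Q-PCR at that peak, probably because reserves run short before plating shows it. Your modest decline puts both harvests in doubt.

Repeat with several seed heme levels, including 2 μg/ml. Keep the lowest that sustains counts well past sampling, preserves induction, and gives reproducible total RNA and target yields across independent cultures at both times. That concentration comes from H. influenzae, so verify it in your species.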